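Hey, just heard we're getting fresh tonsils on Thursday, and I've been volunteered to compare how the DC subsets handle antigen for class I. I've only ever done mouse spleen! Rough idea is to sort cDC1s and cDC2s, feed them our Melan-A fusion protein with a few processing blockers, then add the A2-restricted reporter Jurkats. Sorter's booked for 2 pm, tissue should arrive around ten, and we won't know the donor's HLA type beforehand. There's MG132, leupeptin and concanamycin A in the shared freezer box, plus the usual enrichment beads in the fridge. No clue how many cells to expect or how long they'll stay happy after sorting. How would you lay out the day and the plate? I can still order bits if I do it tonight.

Stain for HLA-A2 on arrival, and stop or switch to banked A2-positive cells if negative. Tonight, order BB7.2, collagenase, DNase, short Melan-A peptide, epoxomicin (cleaner than MG132) and any missing sort reagents (viability, lineage, HLA-DR, CD11c, CD14, CD141, CD1c).

Mince, digest for 30 minutes, run a Ficoll and enrich by depletion, staining by 1 pm. cDC1s will be limiting, perhaps tens of thousands, and fade overnight, so plate immediately.

Use 5,000 DCs per round-bottom well in duplicate. Prioritise no antigen, protein and half-maximal peptide, then both antigens with epoxomicin (1 µM), leupeptin (50 µM) or concanamycin (20 nM), dropping drugs if short.

Pretreat for 30 minutes, add antigen for four hours, wash, lightly fix, quench and add 50,000 Jurkats overnight. Rehearse on moDCs if possible, since fixation costs sensitivity.

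Check A2 and viability on spare, unfixed cDC2s after each drug or vehicle. Acidification blockers like concanamycin might lower surface A2, mimicking a processing block even when peptide responses look normal.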